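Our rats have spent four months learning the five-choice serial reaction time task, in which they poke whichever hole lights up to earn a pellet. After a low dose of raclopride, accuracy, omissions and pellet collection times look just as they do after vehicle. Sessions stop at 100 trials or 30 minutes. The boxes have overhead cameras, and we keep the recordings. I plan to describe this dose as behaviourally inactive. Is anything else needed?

Track the videos before you call it inactive. Every measure you list comes from a cued action rehearsed for months, including fetching the pellet. Such actions can withstand weak dopamine blockade that already reduces spontaneous movement.

Extract distance travelled during periods when the rat is neither answering a light nor collecting food. Divide by the time spent in those periods, since it will vary between sessions. Then subtract each rat's vehicle rate from its raclopride rate and estimate the mean difference with a confidence interval. Examine movement near the holes separately from movement elsewhere. If the task leaves little free time, run an open field test at the same dose and delay.

If movement falls, report an active dose that spared task performance. If the interval rules out a meaningful fall, report that both kinds of behaviour were preserved under these conditions.

The evidence for this difference in sensitivity is limited, and protection by training is only a plausible explanation. Your own tracking will show whether the pattern holds in this task.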